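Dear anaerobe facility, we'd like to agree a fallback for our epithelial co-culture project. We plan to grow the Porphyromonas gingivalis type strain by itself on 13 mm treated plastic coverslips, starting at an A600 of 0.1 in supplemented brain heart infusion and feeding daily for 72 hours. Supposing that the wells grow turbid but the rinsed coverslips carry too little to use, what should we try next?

You would be troubleshooting from a setting that is already fairly high. A poor yield can mean too much treatment as easily as too little, and escalating then deepens the loss. In extractions from dried blood, prolonging hot guanidine lysis overnight can inexplicably erase a faint malaria parasite signal while the human DNA control improves.

Your turbidity could offer the same false comfort as that control, since it says nothing about attachment. Raising the inoculum to 0.3 could cost another batch and persuade you to abandon perfectly good coverslips.

In single-species P. gingivalis cultures on plastic, adding more cells can weaken or prevent biofilm formation. This is one laboratory's finding, and its cause is unknown. Make 0.01 your next attempt, or better still your first, because it establishes well despite daily feeding. Use a washed 48-hour culture and medium pre-reduced for at least 48 hours, exchange three-quarters daily, and rinse just once. Run 0.003 and 0.03 beside it, and keep whichever retains the most crystal violet above a medium-only coverslip.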